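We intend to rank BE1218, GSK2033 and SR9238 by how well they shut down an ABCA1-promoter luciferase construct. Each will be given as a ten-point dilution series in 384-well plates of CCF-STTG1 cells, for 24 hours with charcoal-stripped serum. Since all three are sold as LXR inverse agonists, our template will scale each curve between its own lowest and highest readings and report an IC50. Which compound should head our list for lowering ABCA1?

The template could award an IC50 to a compound that raises the signal. BE1218 partially activates this reporter under these conditions, while GSK2033 and SR9238 suppress it. Scaling each curve to its own extremes discards the vehicle reference, and a table of midpoints hides which way the curves run.

To derive a better scale, write the light from a well as L = b + k(A + d). Here b is background, k is a positive factor reflecting cell number and detector gain, A is basal promoter activity, and d is the change caused by the ligand.

Vehicle gives V = b + kA, so L − V = kd. A saturating dose of T0901317 causes a change D and gives a reading T, so T − V = kD. Dividing removes k:

100 × (L − V)/(T − V) = 100 × d/D.

Because D is positive, the score has the sign of the ligand's effect. Neither label nor scaffold enters into it. The procedure follows from this.

1. Put vehicle and a T0901317 series on each plate, in your own cells and medium, and score every dose. Call positive plateaus below 100 partial agonism and negative values suppression. This is the step that protects the ranking.
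2. Seek support from TR-FRET measurements of SRC1 recruitment to each LXR isoform. Do not substitute them for d/D, since BE1218 recruits fully yet induces only partially.
3. Challenge non-recruiters with 3 µM 24-hydroxycholesterol at LXRβ to uncover antagonism. Opposing the cell's own sterols is one possible reason for a negative d, but the sign cannot identify a mechanism.
4. Test the two remaining assumptions, that treatment spares the cells and that the construct reflects the gene. Measure viability and endogenous ABCA1 mRNA in triplicate after 24 hours with vehicle, T0901317 and each working dose.

With T0901317 inducing and the cells healthy, admit only ligands that lower ABCA1 to the list, and rank those by depth of suppression and potency.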